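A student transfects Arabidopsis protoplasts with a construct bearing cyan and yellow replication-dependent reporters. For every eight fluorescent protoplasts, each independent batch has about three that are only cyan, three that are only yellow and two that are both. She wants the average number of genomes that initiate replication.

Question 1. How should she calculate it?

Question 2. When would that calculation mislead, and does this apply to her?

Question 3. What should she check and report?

Answer 1. She should convert the double-positive fraction directly with the ordinary equal-share formula, λ = 4 artanh(f). First she divides the cells showing both colours by all fluorescent cells, obtaining f = 2/8 = 0.25. The formula then gives a Poisson mean of about 1.02 founders per cell. That mean includes cells in which nothing started, so she finally divides by 1 − exp(−λ), here 0.64, to get about 1.6 founders per fluorescent protoplast.

Answer 2. It misleads when one reporter establishes itself more readily than the other, a possibility that linking them does not remove. Fewer cells then contain both colours, and the bottleneck looks tighter than it is, by about twofold if the skew is strong. Founder number and colour share must then be estimated together.

This does not apply to her. A skew would leave an excess of cells showing only the favoured colour, whereas her cyan-only and yellow-only cells are equally common in each batch. Estimating the colours separately gives ln(1 + 2/3), or 0.51, for each, and these add up to the same 1.02. Her answer stands.

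Answer 3. She should attach an interval by drawing whole batches with replacement, recalculating λ many times, and taking the central 95% of the values. Her report should give the counts, the even colour share and both means.

If she wants to claim that the limit lies in starting replication, she must also test delivery. That means confirming co-expression of non-replicating reporters, trying the replicons on separate plasmids, and changing the DNA dose tenfold to see whether λ holds steady. She should state that the model treats founders as independent and Poisson-distributed, assumes no transfer between cells, and misses lineages that never become detectable. Her figure is an average and sets no maximum for an individual cell.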